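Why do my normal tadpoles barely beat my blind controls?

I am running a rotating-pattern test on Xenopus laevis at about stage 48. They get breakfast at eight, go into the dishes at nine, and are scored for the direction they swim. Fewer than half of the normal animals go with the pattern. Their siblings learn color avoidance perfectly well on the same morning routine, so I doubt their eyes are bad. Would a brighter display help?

Your animals are being tested an hour after breakfast. That suits avoidance training, but a satiated tadpole often hangs motionless, and you cannot assign it a direction however well it sees. Withhold food for about 24 hours before changing the display.

Your score is the share of animals that can be scored multiplied by the share of those that follow. Inactivity can therefore pull a sighted group down to the level blind animals reach by circling randomly. Deleting the idle ones just leaves you with less data.

Run it this way:

1. Let the final meal finish by nine on the previous morning, for blind and normal groups alike. Transfer them to clean medium, because anything left in suspension is still food.
2. Skip every later feed, including breakfast on test day.
3. Put three to five tadpoles in a food-free 15 cm dish. Display triangles beneath it, moving near the rim at about their swimming speed, roughly 18 degrees per second.
4. Wait 15 minutes and classify each animal as clockwise, counterclockwise or other. Use the last category for those that are still, colliding or crossing the middle.
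5. Run the pattern the opposite way for 15 minutes, classify again, and take the mean of the two following fractions.
6. Feed them straight away. If they will go on to avoidance training, a day or two of regular meals is a sensible but untested gap. Keep feeding right before and during that training, since hungry animals do not learn it.

As a rough guide, expect about four-fifths of sighted animals to follow, and about half that share of blind ones. If yours stay low, tally the stationary animals and check for leftovers first.

The fast is based on bench experience, and neither its benefit nor its ideal length has been pinned down. Try a few dishes first and watch both activity and health.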